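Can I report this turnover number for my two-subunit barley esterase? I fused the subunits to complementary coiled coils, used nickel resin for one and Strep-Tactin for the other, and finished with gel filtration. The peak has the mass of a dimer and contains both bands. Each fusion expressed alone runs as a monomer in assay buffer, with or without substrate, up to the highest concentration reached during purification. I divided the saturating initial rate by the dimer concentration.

Yes, you can. This purification becomes misleading when one subunit forms a stable homodimer, which can accompany a weak heterodimer through the columns and distort its apparent activity. In that case, you would need to measure the proportions before assigning the rate.

Both of your fusions stay monomeric on their own under the relevant conditions, so there is no competing homodimer. A dimer peak containing both proteins is therefore your heterodimer. Keep kcat = Vmax/[dimer], give the replicate error, and mention in your methods that the subunits were tethered.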